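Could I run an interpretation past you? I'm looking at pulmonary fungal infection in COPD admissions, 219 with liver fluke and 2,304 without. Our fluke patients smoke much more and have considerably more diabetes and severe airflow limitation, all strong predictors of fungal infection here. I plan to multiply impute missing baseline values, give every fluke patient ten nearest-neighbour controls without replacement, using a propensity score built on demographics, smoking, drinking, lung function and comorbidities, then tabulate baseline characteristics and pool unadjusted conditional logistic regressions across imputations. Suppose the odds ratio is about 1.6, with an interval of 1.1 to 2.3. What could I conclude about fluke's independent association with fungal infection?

A fungal spore landing in one of these lungs meets whatever defences the patient has. Smoke-damaged cilia clear it slowly, obstructed airways retain it, and diabetes weakens the phagocytes that arrive. It enjoys those advantages more often in your fluke patients, whether or not the fluke contributes, so the question is whether matching removes them.

Matching often raises concern about discarding controls, but here you would discard too few. Ten controls for each of 219 patients uses 2,190 of your 2,304, or 95%. Only 114 are left out, so the matched controls are almost the original, healthier group. The limited supply of heavy smokers with diabetes and severe obstruction runs out early, and the remaining places are filled with poor matches.

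Conditioning on matched sets helps only insofar as their members resemble each other, and many won't. Imputation doesn't repair that either. Large imbalances in several strong predictors, all pointing the same way, could plausibly produce an odds ratio of 1.6 by themselves, and the interval does not account for this bias.

You could conclude that fungal infection is more common in fluke patients, but not that the association is independent. Expect your baseline table to show substantial remaining imbalance and the estimate to be inflated. Instead, match 1:1 or up to 1:3 with a caliper of about 0.2 standard deviations of the logit propensity score, or use overlap weighting. Check that standardised differences are below about 0.1 in each imputation, adjust for the strong predictors, and then pool. The odds ratio will probably move towards 1, and only that reanalysis can show whether an association remains.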